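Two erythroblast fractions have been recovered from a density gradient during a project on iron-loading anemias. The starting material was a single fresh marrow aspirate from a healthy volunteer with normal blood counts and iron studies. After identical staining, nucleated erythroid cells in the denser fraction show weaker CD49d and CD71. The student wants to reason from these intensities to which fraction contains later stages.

Antibody signal reflects surface protein, and normal erythroblasts lose both proteins as they finish differentiating. An observed difference thus equals a stage contribution plus any metabolic contribution. Heme deficiency with iron loading can make the second term negative for both markers, reversing the apparent order and requiring morphology to resolve it. Here both fractions come from the same healthy marrow with normal iron status, so that term vanishes. Weaker staining then means a later stage. Gate as usual and record the denser fraction as more mature.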